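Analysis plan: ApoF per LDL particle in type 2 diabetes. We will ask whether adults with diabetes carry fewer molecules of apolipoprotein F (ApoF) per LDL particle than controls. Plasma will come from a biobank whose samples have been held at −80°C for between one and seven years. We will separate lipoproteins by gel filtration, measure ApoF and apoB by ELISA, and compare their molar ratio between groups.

Human plasma held at −80°C gradually loses ApoF from its LDL peak, while a new ApoF peak develops at about 96 kDa. Experience at the bench is that roughly a fifth is gone by six months and most after long storage. A ratio based on LDL fractions alone would therefore be too low, and unequal storage could masquerade as an effect of diabetes. Plasma frozen for two months or less would be preferable, but this bank has none, so we will count both peaks.

1. Match cases and controls on storage time and anticoagulant.

2. Measure plasma lipids, then filter at 0.45 µm. Filtering spares ApoF but can remove up to half the triglyceride.

3. Separate 250–500 µL on tandem Superose 6 columns, collecting 1 mL fractions. Locate LDL by cholesterol and the 96 kDa region with size standards.

4. Assay ApoF from ahead of LDL to beyond albumin. Place boundaries at the valleys, and sum concentration times fraction volume within each peak.

5. Begin with one of the oldest samples beside fresh plasma in the same anticoagulant, neither hypertriglyceridemic. A 96 kDa peak confined to the stored sample supports summing. Its absence, with clearly measurable ApoF still on LDL, would suggest that the LDL peak suffices.

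6. Confirm that the LDL, 470 kDa HDL-associated and 96 kDa peaks together hold about 90% or more of the ApoF loaded. This checks recovery without establishing the new peak's origin.

7. Calculate estimated ApoF per particle as (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ apoB in the whole LDL peak, all in moles.

The new peak is likely ApoF released from LDL, because the HDL pool appears stable, but summing has not been shown to restore the original values. We will compare the matched groups on the summed ratio and present it as an estimate.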